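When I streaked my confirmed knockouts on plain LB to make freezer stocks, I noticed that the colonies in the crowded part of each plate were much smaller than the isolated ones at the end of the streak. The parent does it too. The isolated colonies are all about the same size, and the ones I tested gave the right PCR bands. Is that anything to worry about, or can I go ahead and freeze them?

Go ahead and freeze them. Crowded colonies compete for nutrients and stay small, while isolated ones have more agar to draw on. The parent does the same, your isolated colonies are uniform and the PCR bands are right, so nothing here suggests a problem.

For each knockout, grow a well-isolated colony in LB, ideally one you have already tested. Mix the fresh culture with an equal volume of sterile 40 to 50 percent glycerol and store it at -80 °C. Make a backup vial of each, and freeze the parent alongside them so you have a matched control for later experiments.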